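To measure tanning without animal-to-animal variation, you might irradiate one face of a mouse's ear and compare it with the other. Unfortunately, over repeated exposures the shaded face loses dermal pigment, for reasons still unknown, and the gain looks too large.

To measure calcium regardless of dye brightness, you divide two signals from Fura-2. When they bleach at unequal speeds, the ratio slides even though calcium is steady. Neither built-in control does what we trusted it to do.

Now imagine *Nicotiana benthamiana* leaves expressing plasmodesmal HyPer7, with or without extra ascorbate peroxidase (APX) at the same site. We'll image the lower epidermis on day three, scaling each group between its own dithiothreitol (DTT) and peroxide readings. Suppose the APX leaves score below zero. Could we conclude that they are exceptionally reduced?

Again the control is internal, and when such a control shifts, we credit the shift to our subject. The DTT reading is our shaded face, our second wavelength. Lift it above the resting ratio and the score turns negative, overstating what the enzyme achieved.

So no. DTT can oxidise HyPer7 in APX-overexpressing tissue, probably by provoking peroxide production. Compare 10 mM DTT with mock at three minutes in both groups, and reject it wherever the ratio doesn't decline. Use APX alone as the floor, once verified against enzyme-free leaves. Take the maximum from 10 mM peroxide in those enzyme-free leaves, because APX suppresses that response, and label the shared scale wild-type-referenced.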